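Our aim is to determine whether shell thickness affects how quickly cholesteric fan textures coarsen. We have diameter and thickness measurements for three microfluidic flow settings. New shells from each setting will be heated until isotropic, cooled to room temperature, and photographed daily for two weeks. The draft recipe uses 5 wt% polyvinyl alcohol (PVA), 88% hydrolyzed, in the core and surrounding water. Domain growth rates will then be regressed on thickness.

Growth rates require shells that outlast the initial cooling, so both solutions will instead contain 5 wt% of 99+% hydrolyzed PVA. The drafted grade can carry shells through heating yet let them rupture seconds after cholesteric order returns, leaving few to follow. The replacement also maintains tangential anchoring up to clearing. Because this protection is known only qualitatively, for one class of mixtures, we will first film a pilot cooling and count shells before and after at each thickness. We will fit only intact shells and report losses beside each rate.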